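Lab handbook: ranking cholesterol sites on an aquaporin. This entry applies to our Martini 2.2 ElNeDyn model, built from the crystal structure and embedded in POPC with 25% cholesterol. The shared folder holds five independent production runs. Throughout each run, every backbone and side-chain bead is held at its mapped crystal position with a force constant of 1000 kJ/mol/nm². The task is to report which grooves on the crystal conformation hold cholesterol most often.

Use the standard occupancy analysis for these runs.

1. Read the production settings to see what holds the protein in shape. ElNeDyn connects only backbone beads. When it acts alone, a bulky side chain that belongs against the core can turn into the bilayer and alter a groove without disturbing backbone RMSD. Such runs need an orientation check against the atomistic structure, followed by restraints on any artificial flips. Here the side-chain beads are already held at their crystal positions during production, so they cannot swing out. No additional restraint or rerun is needed.

2. Discard the period during which the cholesterol count around the protein is still drifting. Early frames reflect where the membrane builder placed the lipids.

3. Define each groove by its lining residues, and choose one contact rule for all grooves. A bead distance of 0.6 nm is a common starting cutoff. A shared rule keeps the sites comparable.

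4. For each groove and run, divide the number of frames with cholesterol bound by the number of frames analyzed. This fraction is the occupancy used for ranking.

5. Confirm that cholesterol enters and leaves each site repeatedly. A single long visit can give a high occupancy that is poorly determined.

6. Average the five runs, and calculate the standard error as their standard deviation divided by √5. Neighboring frames are correlated, so the run is the appropriate independent unit.

7. Repeat the count with slightly shorter and longer cutoffs. Grooves that trade places, or differ by less than their uncertainty, should be reported as unresolved.

8. Report the ranking with the membrane composition and restraint settings. The numbers describe binding to the crystal conformation, which is what the task asks for.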